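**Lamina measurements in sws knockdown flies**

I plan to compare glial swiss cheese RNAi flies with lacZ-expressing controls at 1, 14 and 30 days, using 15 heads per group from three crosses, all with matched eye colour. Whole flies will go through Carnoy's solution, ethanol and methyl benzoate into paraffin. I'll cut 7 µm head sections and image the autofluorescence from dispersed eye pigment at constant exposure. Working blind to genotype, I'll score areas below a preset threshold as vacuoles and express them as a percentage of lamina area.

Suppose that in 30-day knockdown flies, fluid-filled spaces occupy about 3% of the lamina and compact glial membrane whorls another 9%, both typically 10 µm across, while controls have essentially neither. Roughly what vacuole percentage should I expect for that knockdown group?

Let's follow both kinds of lesion through the processing. A fluid-filled space ends up empty and dark, giving us 3%. A compact whorl is mostly lipid, and Carnoy's solution fixes protein without stabilizing lipid. Its ethanol and chloroform dissolve membranes, and the later ethanol, methyl benzoate and hot paraffin continue the extraction.

Next we ask what makes tissue bright. Dispersed eye pigment stains the material that remains, so an extracted whorl has little to hold it. Could leftover protein keep whorls above threshold? It would have to fluoresce nearly like dense neuropil across most of the lesion, whereas we expect a rim or a few wisps.

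We should also consider section thickness. A 10 µm lesion can span a 7 µm section, but its edges and glancing cuts overlap bright tissue. That will trim the measured area of both lesion types, depending on the threshold, without distinguishing between them.

We should therefore expect roughly 12%, or somewhat less after edge losses, rather than 3%, with controls near zero. About three quarters of the scored vacuole area will be former whorls, so we should report it as total lesion area. Separating the two requires glutaraldehyde and osmium fixation followed by resin sections or electron microscopy.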